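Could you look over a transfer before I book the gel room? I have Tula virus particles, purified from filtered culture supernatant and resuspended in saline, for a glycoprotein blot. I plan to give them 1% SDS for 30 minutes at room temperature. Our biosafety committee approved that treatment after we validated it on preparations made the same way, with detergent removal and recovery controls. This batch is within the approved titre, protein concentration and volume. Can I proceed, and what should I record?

Yes, follow your approved procedure. Unheated SDS becomes a concern when a result for free virus is used to clear infected cells, because hantavirus monolayers can remain infectious after this same exposure. Your particles were purified from filtered supernatant, and your validation used that same kind of material. It therefore applies, and you have no reason to change detergent or add a test on monolayers.

1. Add SDS to a final concentration of 1%, allowing for the sample volume.
2. Mix completely and time the full 30 minutes within the approved temperature range.
3. Close the tubes, disinfect their outsides and transfer them by your usual route.
4. Record the batch, starting titre, reagent lot, contact time and approval reference.

If the form asks for the demonstrated reduction, take it from your validation records. For a directly titrated sample with no detectable virus, report at least log10(control titre / detection limit), using the limit that applied after any dilution. You can book the gel room.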